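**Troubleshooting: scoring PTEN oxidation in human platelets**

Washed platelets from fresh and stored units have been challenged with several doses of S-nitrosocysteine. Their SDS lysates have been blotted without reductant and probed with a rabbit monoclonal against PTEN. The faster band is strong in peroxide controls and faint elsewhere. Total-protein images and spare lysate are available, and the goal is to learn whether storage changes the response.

**Likely problem.** A faint fast band does not establish that oxidation was slight. S-nitrosocysteine can leave PTEN in a state that an antibody recognizes weakly, so the reduced band fades with little appearing beneath it. Dividing the fast band by both bands then underestimates oxidation, however good the peroxide lane looks.

**Remedy.** Score the disappearance of reduced PTEN against an independent loading measure.

1. Clear any excess alkylator from the lysates, including those from unchallenged platelets.
2. Make three aliquots of each. Give one vehicle, one 20 mM ascorbate, and one 20 mM DTT for 30 minutes at 25°C, protected from light.
3. Add non-reducing sample buffer containing 100 mM maleimide and load the matched set on one gel.
4. Divide each reduced band by its lane's total-protein stain. This choice matters most, because normalizing to summed PTEN would cancel much of the loss. Label the vehicle result R and the DTT result T.
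5. For each unit, calculate percent loss as 100 × (1 − R_dose/R_untreated), and compare the fresh and stored curves.
6. Where DTT recovery is complete, also calculate percent reversibly oxidized as 100 × (1 − R/T). This includes oxidation present before the challenge.

**Checks.** T should hold steady as the dose rises. A decline may reflect platelet loss, degradation, irreversible oxidation, or unfinished reduction. Rescue by DTT without rescue by ascorbate favors a disulfide, while ascorbate rescue suggests an S-nitrosothiol. Include a known S-nitrosothiol to show that the ascorbate works.

**Scope.** The effect was seen with a single monoclonal in rat smooth muscle cells, and epitope masking remains an inference. These percentages are not calibrated occupancies, and they miss modifications that alter neither migration nor detection. If your two bands resolve and add up to the DTT signal at every dose, keep the conventional ratio.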